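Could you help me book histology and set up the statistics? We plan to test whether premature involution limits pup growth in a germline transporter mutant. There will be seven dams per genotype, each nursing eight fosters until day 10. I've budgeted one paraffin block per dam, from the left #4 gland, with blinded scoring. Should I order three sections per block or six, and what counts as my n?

Before counting sections, look at where they come from. All your replication sits in one member of a set whose joint performance you want to explain. Repeated measurement sharpens the estimate for that member, but it cannot reveal a failure confined to another.

Your pups are fed by five gland pairs, and every slide would show #4. You could end up with a very precise negative and wrongly dismiss involution.

The positions can't stand in for each other. A dam's thoracic #3 glands can involute early although her #4 markers look normal. The evidence is limited to one mutant line, and nobody knows the reason or how common it is, but your design couldn't detect it.

Order three sections per block and spend the savings on a second position. Collect and weigh #3 and #4 from every dam, fixing the left glands and freezing the right. That makes 28 blocks, plus any gland that looks abnormal when you inspect all five pairs, with its matching control. Score alveoli, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein at both positions.

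Your n is seven dams per genotype, however many sections you cut. Compare genotypes separately for #3 and #4, without averaging the two. To claim a regional effect, calculate the #3 minus #4 difference for each dam and test whether it depends on genotype.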